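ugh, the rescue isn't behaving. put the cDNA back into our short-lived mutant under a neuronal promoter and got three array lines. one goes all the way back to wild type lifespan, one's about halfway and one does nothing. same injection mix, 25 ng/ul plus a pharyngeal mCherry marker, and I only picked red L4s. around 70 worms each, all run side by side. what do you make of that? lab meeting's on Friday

That's a pretty normal spread for extrachromosomal arrays, and two rescuing lines out of three is encouraging. Each line builds its own array, so the same mix gives different copy numbers, expression and stability. My bet is that neuronal expression does rescue and the third line just makes too little.

The possibilities, likeliest first, are:

- Expression differs between lines. Run RT-qPCR on 30 to 50 red worms per line, with transgene-specific primers and a no-RT control, since array DNA will amplify too. If expression tracks rescue, you have a useful dose series.
- The weaker lines are more mosaic. A red pharynx doesn't guarantee that the relevant neurons kept the array. Count the red fraction among each line's progeny as a rough guide to stability, and favor lines that transmit well.
- The failed line makes too much. Suspect this if it has the highest expression or looks sluggish or sick, and reinject at about 5 ng/µl.
- The best line lives longer for another reason, such as a background change or a pharyngeal marker slowing feeding. Check pumping, and confirm that it's still homozygous for your mutation.

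Before Friday, you can realistically do the genotyping, transmission counts and pumping, plus qPCR if you have primers. Show all three curves separately alongside mutant and wild type, and say that two of three independent lines rescue fully or partly, consistent with neuronal expression being sufficient.

For the repeat, run each line against its own non-red siblings, which is the best test that rescue follows the array, and add a marker-only line. Putting the array into wild type will tell you whether it simply extends lifespan in any background. If the lines stay inconsistent, or when you want the paper figure, make a single-copy insertion by MosSCI or CRISPR, with an SL2-linked GFP so you can see where it's expressed. Image it on adult days 1, 5 and 10 beside age-matched nontransgenic worms before crediting neurons alone, especially if your promoter is rab-3, which can turn on in the intestine from about day 5.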